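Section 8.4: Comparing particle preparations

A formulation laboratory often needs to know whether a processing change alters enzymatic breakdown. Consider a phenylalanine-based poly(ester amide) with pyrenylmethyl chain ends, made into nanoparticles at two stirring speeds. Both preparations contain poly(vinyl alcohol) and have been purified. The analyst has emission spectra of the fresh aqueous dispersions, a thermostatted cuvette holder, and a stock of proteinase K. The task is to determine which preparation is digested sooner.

The appropriate measure is the time at which the vibronic band ratio reaches its maximum. Intact particles of this type give a water-like I_III/I_I of approximately 0.61, so the usual model of a probe leaving a nonpolar interior does not apply. Degradation increases the ratio to approximately 0.67–0.69, after which a partial decline may occur. A single value therefore cannot identify the stage of digestion.

Record R = I(387 nm)/I(376 nm) with 339 nm excitation before adding enzyme. Incubate about 6.5 µg/mL particles with 167 µg/mL proteinase K at 37 °C, and measure at that temperature throughout. Scan frequently at first and continue until R is steady, allowing a full day for slow polymers. Plot ΔR = R(t) − R(0) beside an enzyme-free control. Expect an increase of 0.03–0.08, and report the preparation that peaks earlier as faster.

The maximum precedes complete degradation, as parallel light scattering count rates can show. Because these values rest on limited evidence, establish the response of each new polymer by hydrolysis in 2 mM NaOH for 24 hours at 37 °C.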